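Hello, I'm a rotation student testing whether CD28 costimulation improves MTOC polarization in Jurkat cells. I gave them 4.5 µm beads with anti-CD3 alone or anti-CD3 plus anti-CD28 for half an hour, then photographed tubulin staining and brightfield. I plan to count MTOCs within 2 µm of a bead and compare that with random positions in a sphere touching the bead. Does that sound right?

Your baseline assumes the bead stays outside, but Jurkat cells can engulf such beads efficiently, making chance proximity several times likelier. Change to a flat stimulus. Coat cells with your mouse antibodies on ice, give them 15 minutes at 37°C on anti-mouse IgG-coated coverglass, and fix. Score MTOCs that are centered and at the coverglass in xz and yz.

The actual bias is unmeasured, so inspect cortical actin stacks for uptake before trusting any beads. That includes primary T cells: count only verified surface contacts, and abandon beads if engulfment is frequent.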